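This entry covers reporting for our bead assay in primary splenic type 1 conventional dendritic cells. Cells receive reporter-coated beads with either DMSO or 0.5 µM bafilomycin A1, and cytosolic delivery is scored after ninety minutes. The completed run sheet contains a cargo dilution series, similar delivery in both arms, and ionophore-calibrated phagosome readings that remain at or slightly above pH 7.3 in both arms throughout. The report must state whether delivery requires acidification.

The standard analysis reads unchanged delivery as evidence that acid is unnecessary, which can fail when bafilomycin leaves a pH drop large enough to trigger escape. These phagosomes never became acidic, so use the standard analysis.

1. Attach the calibrated time course. It excludes residual acidity during the assay, which the inhibitor concentration alone could never do. An ammonium chloride arm is therefore unnecessary for that purpose.

2. Compare delivery between arms in cells containing one bead. This keeps differences in uptake from being mistaken for differences in escape.

3. State the smallest reduction that the dilution series resolves. The percentage of responding cells can move very little when the amount of cargo changes substantially.

4. Report that acidification is dispensable for this cargo in these cells, within that limit. Delivery took place from compartments that stayed near neutral, as is usual for this primary cell type.

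5. Check pH afresh before applying the conclusion to other cells. Laboratories have obtained mixed results, and a line modelling these dendritic cells may acidify even under the drug.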